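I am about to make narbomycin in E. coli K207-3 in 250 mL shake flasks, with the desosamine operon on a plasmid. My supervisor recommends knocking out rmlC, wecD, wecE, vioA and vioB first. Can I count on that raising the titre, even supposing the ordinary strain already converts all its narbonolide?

Yes. In that strain and format, those knockouts increase narbomycin more than tenfold, even when conversion is already complete. Without them, the operon can leave you with roughly one thirtieth of your molar polyketide output and no narbonolide peak to hint at trouble.

Include an empty-vector flask and compare total moles of narbomycin plus narbonolide to see the gap. Expect the edited producer to reach about a third of that control. Don't lower the operon's copy number, as that costs titre. Make all five knockouts, and measure your gain against the parent.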